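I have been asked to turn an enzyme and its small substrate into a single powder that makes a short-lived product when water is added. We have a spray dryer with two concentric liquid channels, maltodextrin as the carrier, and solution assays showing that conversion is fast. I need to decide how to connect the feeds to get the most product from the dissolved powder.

My instinct is to shelter the enzyme centrally, but gentle drying in maltodextrin may barely harm it. Reaction inside the drying droplet is the larger worry. Small substrate probably diffuses inward, where a central enzyme would remain wet and working longest. For alliinase, that arrangement sacrifices upward of a fifth of the yield. I will therefore feed substrate inside and enzyme outside. Support comes from just one enzyme-substrate pair, and my enzyme could be sensitive to surfaces, so I will also run the reverse and compare product after rehydration.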